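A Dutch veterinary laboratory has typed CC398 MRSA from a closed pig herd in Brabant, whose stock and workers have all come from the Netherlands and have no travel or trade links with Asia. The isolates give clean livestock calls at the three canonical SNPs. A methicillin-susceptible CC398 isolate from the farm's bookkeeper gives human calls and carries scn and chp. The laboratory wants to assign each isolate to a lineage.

Most people would first read the lineage straight from the SNPs. Whether that works follows from how the alleles arise.

A mutation in a clade's ancestor passes to its descendants. The canonical SNPs distinguish the classic livestock clade in this way, so they record descent. A livestock call therefore means "inside that clade", and a human call means "outside it".

Equating "outside" with "human-associated" requires one more premise: no other animal lineage contributes to the sample. In China this fails, because a separate animal-adapted clade, including pig MRSA, carries the human alleles. There, assignment needs a core-genome tree with regional animal genomes, supported by missing immune evasion genes and markers such as tet(L) rather than tet(M).

This farm is Dutch, has no Asian links, and lies where the classic lineage predominates in pigs. The premise holds, so the direct reading stands. Report the pig isolates as classic livestock-associated and the bookkeeper's as human-associated, which its scn and chp corroborate.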